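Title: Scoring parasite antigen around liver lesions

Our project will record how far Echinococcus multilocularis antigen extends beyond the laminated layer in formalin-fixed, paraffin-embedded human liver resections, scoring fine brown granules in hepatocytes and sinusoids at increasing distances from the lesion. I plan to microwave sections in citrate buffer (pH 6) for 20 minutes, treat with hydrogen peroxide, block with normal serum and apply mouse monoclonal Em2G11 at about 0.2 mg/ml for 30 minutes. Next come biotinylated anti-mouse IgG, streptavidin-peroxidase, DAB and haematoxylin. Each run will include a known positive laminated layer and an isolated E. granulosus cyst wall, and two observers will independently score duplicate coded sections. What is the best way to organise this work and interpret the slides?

Each reagent has effects beyond its intended job. Peroxide should adequately quench endogenous peroxidase, and serum reduces nonspecific antibody binding, but neither blocks biotin. Hepatocytes are rich in mitochondrial biotin-containing carboxylases, and citrate microwaving exposes this biotin. Streptavidin-peroxidase will bind it directly, giving fine brown cytoplasmic granules without any Em2G11. This staining is often strong and matches the very feature being scored, so antigen would appear to extend far into the liver. Neither control contains comparable hepatocytes, and both observers would agree on the artefact.

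Lipofuscin, bile and haemosiderin also look brown. They are a smaller problem because they can be recognised on a section without DAB.

The detection system should therefore be replaced with a biotin-free anti-mouse peroxidase polymer before scoring begins. Avidin-biotin blocking after retrieval is a fallback if shown to work. Retain the planned controls and add uninfected liver, plus adjacent sections from each case with no primary antibody and with concentration-matched mouse IgG1, all retrieved identically. Measure distance from the nearest laminated layer, scoring sinusoids and hepatocytes separately, and count only granules absent from the matched controls. Uniform hepatocyte granularity under the original protocol should be read as probable biotin.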